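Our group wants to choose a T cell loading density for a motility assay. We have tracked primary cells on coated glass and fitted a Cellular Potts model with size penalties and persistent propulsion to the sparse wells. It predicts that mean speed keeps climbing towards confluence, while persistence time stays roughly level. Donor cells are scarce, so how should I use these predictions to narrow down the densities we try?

Hold off choosing densities from that curve. Faster movement without longer persistence is a warning that the simulated T cells may be breaking up and filtering through each other. Size penalties permit this, and calibration on sparse wells barely tests collisions.

Display a crowded run with a different colour for every cell. At each loading, calculate the number of cells with disconnected parts divided by the total, taking care not to count a periodic boundary crossing as a break.

Next, switch on a connectivity constraint and regenerate the full prediction with the same parameters. Crowding may now slow the cells, which would reverse your choice. As the constraint blocks some updates, recheck the fit to your sparse wells and retune it if necessary. There is no established safe parameter range, so try several credible propulsion and contact settings.

Disregard any benefit of crowding that disappears once cells remain whole. If a benefit remains, test it in a few dense wells, comparing both speed and persistence, before committing the donor material.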